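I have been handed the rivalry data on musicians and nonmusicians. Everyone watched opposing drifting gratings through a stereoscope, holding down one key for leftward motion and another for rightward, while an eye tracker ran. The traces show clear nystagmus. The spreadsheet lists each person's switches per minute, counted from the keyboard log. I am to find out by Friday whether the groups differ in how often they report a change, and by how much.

The rate column comes from the keyboard log, and that settles how I should treat it. Seeing nystagmus in the traces made me think about calibration, because switches inferred from eye movements can be overcounted in slow switchers and undercounted in fast ones. A detector that adds false events at a steady pace and misses a share of real ones would shrink a group gap. Here, though, no such detector contributed to any count. I have no detector error to undo, and dividing the gap by some assumed detection fraction would just inflate it.

So I will run the ordinary analysis. I will confirm that a switch means a change from one exclusive percept to the other, so that releasing and pressing the same key does not count. Then I will plot the rates by group, take logarithms if they are strongly skewed, and run Welch's test with one value per person. Friday's summary will give the group means and the effect with its confidence interval, described as a difference in reported switching.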